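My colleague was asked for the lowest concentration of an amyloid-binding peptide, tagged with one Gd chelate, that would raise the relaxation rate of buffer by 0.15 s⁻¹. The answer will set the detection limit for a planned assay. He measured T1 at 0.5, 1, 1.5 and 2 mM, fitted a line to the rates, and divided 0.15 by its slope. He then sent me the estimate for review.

Extend the measurements down to 0.02 mM and find r1 separately at every concentration, dividing each rate increase over buffer by its Gd concentration. Replicate the blank and the dilute end. Your millimolar solutions may contain slowly tumbling peptide assemblies, which could roughly double r1 and make your detection limit about half what it should be. Few probes have been examined this way, so yours may be unaffected. Keep the estimate if r1 holds steady across both decades. If it changes, read the limit from the dilute measurements nearest 0.15 s⁻¹ above buffer.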